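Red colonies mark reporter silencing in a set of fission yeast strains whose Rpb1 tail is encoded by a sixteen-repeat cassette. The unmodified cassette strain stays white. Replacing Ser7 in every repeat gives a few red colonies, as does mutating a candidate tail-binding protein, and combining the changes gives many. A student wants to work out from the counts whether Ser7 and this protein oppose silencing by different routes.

Start with how a colony turns red. Suppose the Ser7 change triggers silencing with probability s and the partner change with probability p. With negligible background, independent routes give s + p − sp, since colonies triggered by both count only once. Breaking the same route twice gives roughly the larger of s and p.

Now list what the counted cells actually carry. Native Rpb1 has twenty-nine repeats, so every strain has also lost thirteen. Any excess of red colonies thus combines two unknowns: the interaction between Ser7 and the partner, and a three-way interaction with shortening. The three-way term appears only when all three changes coincide. A white cassette control cannot measure it, and neither can Ser7 single mutants that agree across lengths. Yet it could supply the entire excess.

To separate the terms, synthesize a fully substituted twenty-nine-repeat tail and install it at rpb1. Score the four genotypes at each length, with biological replicates and uncertainty intervals, and calculate separate expectations. Native-length epistasis supports one route, with length buffering the combined defect. Persistent synergy makes two routes more plausible, though partial defects in one route can also synergize.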